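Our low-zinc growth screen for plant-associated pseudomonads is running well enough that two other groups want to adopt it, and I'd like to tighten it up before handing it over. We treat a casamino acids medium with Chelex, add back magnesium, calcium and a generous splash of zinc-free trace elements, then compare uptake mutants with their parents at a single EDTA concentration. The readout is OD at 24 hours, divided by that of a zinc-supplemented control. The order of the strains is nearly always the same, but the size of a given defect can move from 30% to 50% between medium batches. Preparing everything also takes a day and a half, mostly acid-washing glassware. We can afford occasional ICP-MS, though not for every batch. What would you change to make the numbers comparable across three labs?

First replace the splash of trace elements with a measured, modest dose from one shared stock. Those metals compete for EDTA, so varying them changes free zinc, and some can interfere with uptake. Start around 10 µM iron and 1 µM manganese, with cobalt, nickel and copper omitted or at 0.1 µM or less, and retitrate the EDTA.

The next suspect is residual zinc. Share one lot of casamino acids, and fix the Chelex amount, contact time and final pH. Treat a large concentrated batch, check it by ICP-MS and distribute frozen aliquots. If batches still drift, switch to a defined MOPS medium, provided your strains grow well in it.

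Run three EDTA concentrations, at half, one and two times the working dose, because a single point on a steep curve magnifies small differences. Put the parent, a mild mutant and a severe mutant on every plate, and accept batches only when those fall within agreed ranges. Keep your zinc normalization, then express each mutant relative to its parent. Standardize the preculture, inoculum, volume and shaking, and use area under the growth curve if everyone can record it.

Replace most of the acid washing with disposable polypropylene, which should save much of your preparation time. Before handover, have all three labs run the reference strains on both shared and locally made medium, to separate handling differences from medium differences.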